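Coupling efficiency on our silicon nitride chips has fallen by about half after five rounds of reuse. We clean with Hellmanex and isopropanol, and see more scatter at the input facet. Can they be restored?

Probably, yes. Extra scatter at the input usually means dried mountant, sealant or detergent on the facet, which can be cleaned off. Chipping from tweezers is the next suspect and needs polishing.

First couple into a fresh chip to rule out alignment drift, then inspect a used facet edge-on at 20 to 50x. Residue looks like a film or droplets, while damage shows as sharp notches.

1. Remove any sealant, soak bare chips in acetone for 10 minutes, and rinse with isopropanol and water.
2. Soak in fresh 1% Hellmanex at about 50 °C for 10 minutes. Avoid long, hot soaks, since alkali slowly etches the oxide.
3. Rinse thoroughly in deionised water, then isopropanol, and blow dry with nitrogen, away from the facet.
4. If a film remains, wipe along the facet with an isopropanol-wetted lint-free swab, then try a few minutes of oxygen plasma.
5. If the edge is chipped, try neighbouring waveguides or couple from the opposite end, if the layout allows. Otherwise, polish on diamond lapping film, stepping from about 3 to 0.1 µm.

Try one chip first, comparing output at fixed input power. If scatter persists along the whole guide, the surface is probably roughened and I'd retire it. In future, keep mountant away from the facet and align at low power, because the focused beam can bake residue on.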